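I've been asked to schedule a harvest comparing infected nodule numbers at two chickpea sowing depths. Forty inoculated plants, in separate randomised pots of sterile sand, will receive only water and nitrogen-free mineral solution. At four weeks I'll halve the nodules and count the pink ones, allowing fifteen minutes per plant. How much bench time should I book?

Shared pots would raise doubts about replication, but each plant has its own. I am, though, letting one visible trait stand for identity, which overcounts whenever unfamiliar conditions bring in something else with that trait. In chickpea, added cytokinin does this by inducing pseudonodules that turn pink without rhizobia, and infection must then be read from cells in stained sections.

My plants get only inoculum, water and minerals. These are the ordinary, untreated roots on which colour scoring is established, and sowing depth doesn't change that.

Forty plants at fifteen minutes each comes to ten hours. I'll book two consecutive five-hour days, take ten plants from each depth per day, and count pink interiors as planned.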